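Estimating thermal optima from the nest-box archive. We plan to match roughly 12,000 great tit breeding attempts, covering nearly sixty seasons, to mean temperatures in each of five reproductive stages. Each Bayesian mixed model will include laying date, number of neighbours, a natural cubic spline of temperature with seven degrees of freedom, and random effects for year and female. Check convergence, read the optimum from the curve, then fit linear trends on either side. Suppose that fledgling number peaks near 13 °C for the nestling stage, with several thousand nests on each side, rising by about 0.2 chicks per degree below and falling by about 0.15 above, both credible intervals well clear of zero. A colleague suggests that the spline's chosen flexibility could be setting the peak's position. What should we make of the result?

A natural spline joins smooth cubic pieces, and its degrees of freedom limit how much it can bend. That choice can move a peak substantially when the curve is nearly flat or the data are sparse. Here, thousands of nests lie on each side, with a clear rise followed by a clear fall. Changing the flexibility might nudge the summit, but moving it far would mean fitting against those trends. We should report an optimum near 13 °C for the nestling stage. At comparable laying dates and neighbour numbers, nests 2 °C cooler fledge roughly 0.4 fewer chicks, and those 2 °C warmer roughly 0.3 fewer.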